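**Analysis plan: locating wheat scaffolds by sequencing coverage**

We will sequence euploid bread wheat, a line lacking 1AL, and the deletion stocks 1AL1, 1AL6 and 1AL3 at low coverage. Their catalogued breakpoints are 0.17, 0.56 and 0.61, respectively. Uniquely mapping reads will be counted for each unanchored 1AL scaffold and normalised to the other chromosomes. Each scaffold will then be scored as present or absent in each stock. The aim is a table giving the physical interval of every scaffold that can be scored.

Coverage shows that a stock contains a sequence, without showing where it sits. We will therefore not equate coverage in 1AL6 with a position proximal to 0.56. In PCR assays, that line retains some SSR and ISBP markers from 0.61–1.00. We will take the procedure for those markers as our starting point and check it on the read counts.

First, we will score about 10 arm-specific loci with known linkage positions, mostly distal, using the euploid and the line lacking 1AL to set presence and absence levels. Losses should nest in breakpoint order. A locus covered in 1AL6 but absent from 1AL3 will show that the catalogued order fails in our stocks, though not which stock is responsible.

Intervals will be defined by 1AL1 and 1AL3. Scaffolds present in both will go to centromere–0.17, those present in 1AL3 alone to 0.17–0.61, and those absent from both to 0.61–1.00. We will compare these calls with linkage positions.

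Scaffolds missing from 1AL6 will not be grouped into a sub-bin, since their contiguity is unproven. That line's scores will appear only in a supplementary column.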